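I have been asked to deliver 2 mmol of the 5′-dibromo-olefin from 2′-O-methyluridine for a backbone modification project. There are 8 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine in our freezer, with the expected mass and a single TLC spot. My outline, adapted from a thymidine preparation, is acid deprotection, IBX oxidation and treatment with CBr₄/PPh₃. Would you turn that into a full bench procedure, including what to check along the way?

What stands out is the 2′-O-methyl group on a nucleoside whose uracil is unprotected. That combination can send most of your material to a polar dead end under conditions that suit thymidine. The sugar's C3′-endo preference may bring the aldehyde within reach of the base, though this is only a hypothesis. Block N3 with a benzoyl before doing anything else, and take 0.5 mmol through these steps first.

1. Keep the trityl in place, since a free 5′-hydroxyl would be esterified. Treat the nucleoside in pyridine with diisopropylethylamine (1.8 equivalents) and benzoyl chloride (1.5 equivalents) at room temperature for 3–4 hours, then work up.
2. Stir for one hour in dichloromethane containing 3% trichloroacetic acid and triethylsilane (3 equivalents). Wash with bicarbonate and purify on silica.
3. Record proton and carbon spectra. Continue only if the imide NH has disappeared and a benzoyl carbonyl is present near 168–170 ppm.
4. Behind a shield, heat the alcohol with IBX (2.5 equivalents) in acetonitrile for two hours, with the bath at 85 °C. Chill, filter and coevaporate with dry acetonitrile. Do not purify the aldehyde.
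5. Combine CBr₄ (2 equivalents) with PPh₃ (4 equivalents) in dichloromethane at 0 °C. After 30 minutes, drip in the aldehyde, then allow two hours at room temperature.
6. Perform an aqueous workup, precipitate the phosphine oxide with cold ether, and run a column in hexane and ethyl acetate.
7. Look for a vinyl doublet around 6.25 ppm in CDCl₃, with J near 9 Hz, and a 1:2:1 isotope cluster. The benzoyl raises the expected mass by 104.

If the pilot is mainly polar material, check whether the benzoyl survived instead of forcing the reaction. Otherwise, the remaining 7.5 mmol should provide around 2.6 mmol, at roughly 35% overall. Deliver it benzoylated, because the oligonucleotide's final ammonia treatment will free the base.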